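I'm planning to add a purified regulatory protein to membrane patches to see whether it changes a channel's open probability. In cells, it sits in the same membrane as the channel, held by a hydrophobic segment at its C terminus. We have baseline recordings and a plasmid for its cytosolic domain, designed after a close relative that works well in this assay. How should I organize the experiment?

Begin by cloning the complete protein, and keep the cytosolic domain as a comparison. Relatives can differ in whether they need their anchors. Purified Bcl-2 can inhibit IP3R1 without its tail, whereas Bcl-xL appears unable to. The evidence is narrow and the mechanism unknown, so settle the matter directly for your protein.

1. Put the tag at the N terminus to leave the anchor free.

2. Check the product by intact mass or isoelectric focusing. Tails can be trimmed during expression without an obvious change on SDS-PAGE.

3. Titrate both versions in a separate membrane assay of a known function, such as blocking Bax-driven liposome leakage for an antiapoptotic protein. A melting curve cannot substitute, because the inactive version may be the more stable one.

4. At submaximal agonist, compare vehicle, a known regulator and both versions, starting with 0.1, 0.3 and 1 µM. Add a threshold agonist condition to detect sensitization.

If the versions match, you can use the convenient one for this assay. If only the complete protein works, the anchor is required under your conditions.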